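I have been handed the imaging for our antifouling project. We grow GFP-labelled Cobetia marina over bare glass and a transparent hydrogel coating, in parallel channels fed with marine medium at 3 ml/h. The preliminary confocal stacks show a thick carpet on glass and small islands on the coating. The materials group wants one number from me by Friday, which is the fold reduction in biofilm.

Normally I would image at the feed rate and divide the biovolumes, but that counts settled cells as fouling. Such a trickle may leave loose islands in place. The carpet would hardly be affected, while much of the coating's signal could be spurious, making a good coating look mediocre. Extra replicates would repeat the error.

So I need a flush. I will step up the flow in spare glass channels until nothing drifts and biomass plateaus with the carpet intact. Every channel then gets that same rate and duration, in complete medium at growth temperature, and I will note the rate in ml/h.

I cannot predict how much is loose, so I will image GFP in the same fields on either side of the flush and divide after by before. Back at 3 ml/h, SYTO 9 and propidium iodide will show whether the remaining islands have intact membranes.

Friday's number will compare retained biomass. I will send the earlier values too, since fragile but real growth can also wash off.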